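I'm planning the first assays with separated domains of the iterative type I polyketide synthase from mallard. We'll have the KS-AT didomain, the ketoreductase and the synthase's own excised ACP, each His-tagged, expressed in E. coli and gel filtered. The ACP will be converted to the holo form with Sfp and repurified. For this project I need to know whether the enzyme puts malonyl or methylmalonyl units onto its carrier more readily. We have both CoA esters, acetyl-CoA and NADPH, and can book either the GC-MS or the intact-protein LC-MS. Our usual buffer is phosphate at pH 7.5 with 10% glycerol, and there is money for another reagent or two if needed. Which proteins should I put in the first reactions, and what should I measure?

Loading is the acyltransferase's job, so the reaction needs only KS-AT, holo-ACP and extender. Acetyl-CoA would prime condensation and consume the species you want to count, while the ketoreductase and NADPH act further downstream. GC-MS would report released products, which reflect those later steps too. Intact-protein LC-MS sees the carrier directly, with malonyl adding 86 Da and methylmalonyl 100 Da.

Those shifts tell you what is sitting on the ACP, though, regardless of how it got there. Residual Sfp could attach acyl-phosphopantetheine to leftover apo protein, but complete conversion and repurification should make that minor. Self-acylation is mainly a concern with type II carriers, and chemical thioester exchange should be slow over short incubations. E. coli FabD would favour malonyl, but it is much smaller than your didomain and should separate on gel filtration. Any activity travelling with the ACP would show up when KS-AT is omitted.

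Signal can also disappear. The ketosynthase may decarboxylate loaded extenders, leaving acetyl at plus 42 Da or propionyl at plus 56 Da, and the acyltransferase may hydrolyse them. Long incubations also let reversible transfer approach equilibrium, which could make a selective enzyme look indifferent. Dilute enzyme and early sampling limit all three, so I would not buy an inhibitor.

One methyl group should barely alter the ionisation of a whole protein, and online desalting will deal with phosphate and glycerol. Commercial methylmalonyl-CoA is usually a mixture of epimers, so count only half as the likely 2S substrate.

I would mix about 50 micromolar holo-ACP with 50 nanomolar KS-AT and both extenders in competition, each at 200 micromolar usable substrate. Quench samples in acid from ten seconds to a few minutes, and compare the two adducts by LC-MS while less than about a fifth of the ACP is loaded. Run a matched reaction without KS-AT, and check the same spectra for decarboxylated species, counting each with its parent. I am fairly confident this will reveal any substantial preference, though I would make little of a difference under twofold.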